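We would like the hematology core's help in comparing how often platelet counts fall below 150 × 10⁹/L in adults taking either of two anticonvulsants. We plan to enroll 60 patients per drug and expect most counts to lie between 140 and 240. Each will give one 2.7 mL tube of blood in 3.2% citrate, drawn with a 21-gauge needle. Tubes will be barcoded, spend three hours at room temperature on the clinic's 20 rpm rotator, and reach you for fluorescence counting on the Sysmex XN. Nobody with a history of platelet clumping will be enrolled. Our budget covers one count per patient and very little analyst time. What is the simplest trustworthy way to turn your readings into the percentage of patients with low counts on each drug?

Can I simply count the readings below 150? No, because the tube holds one part citrate to nine parts blood. A true count of 160 would read 160 × 0.9 = 144, and the patient would be wrongly classed as low.

Would multiplying by 10/9 solve that? It corrects the dilution in a properly filled tube, but assumes that every platelet remains countable. In citrate, platelets can form small aggregates and counts often drift downward over hours. Three hours of rotation at room temperature could encourage this. If another 10% were lost, that patient's corrected result would still be 160 × 0.9 = 144. That loss is only an illustration, but with so many patients near the cutoff, a modest one would matter.

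Doesn't excluding people with a history of clumping protect me? It removes known cases, usually EDTA-dependent ones, but ordinary platelets can aggregate in citrate. Fluorescence counting distinguishes platelets well from red cell fragments, yet cannot count those inside a clump, and small aggregates may not trigger a flag. The needle gauge and barcoding give me no concern.

Would the error cancel between drugs? I can't assume so. Even an equal proportional loss pushes more patients across the threshold in whichever group sits nearer to it, and it inflates both percentages.

Could I establish a better correction factor? That would require paired counts you can't afford, and it would not remove variation between patients. Nothing you describe requires citrate, and the blood has not yet been drawn.

What would I do, then? I would collect one K₂EDTA tube instead, invert it gently, skip the rotator and count it within about four hours. Use the readings uncorrected, and report the number below 150 divided by the number of valid counts for each drug, with Wilson confidence intervals. My one precaution is a smear for samples flagged for clumps, which should be few. I am confident this will give trustworthy percentages, though unsure how large the citrate loss would have been.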